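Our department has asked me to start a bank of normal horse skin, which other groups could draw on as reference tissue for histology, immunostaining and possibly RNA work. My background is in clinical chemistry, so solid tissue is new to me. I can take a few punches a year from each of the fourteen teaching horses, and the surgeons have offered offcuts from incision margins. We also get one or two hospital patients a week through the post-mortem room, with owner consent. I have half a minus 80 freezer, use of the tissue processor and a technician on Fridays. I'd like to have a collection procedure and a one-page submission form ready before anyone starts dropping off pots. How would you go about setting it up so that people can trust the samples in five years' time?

I'd build it around one fixed procedure and a record of each sample's history. As in clinical chemistry, most of the trouble is preanalytical. Make the teaching horses your core reference set, with ethical approval, and use post-mortem cases for volume and extra sites. Surgical margins have been scrubbed, handled and sometimes cauterised, so label them as second tier.

Choose one standard site, such as the mid neck, away from scars, injections and earlier biopsies. Avoid patches recently shaved and scrubbed for catheters or practical classes, since these can have microscopic ulcers and inflammation days later while looking normal. Trim the hair without shaving or scrubbing, put local anaesthetic under the site, and take two 6 to 8 mm punches, lifting them by the fat. Fix one in at least ten volumes of 10% neutral buffered formalin for about 24 hours, then hold it in 70% ethanol until processing. Thursday collections would suit your technician. Halve the other, snap freeze within minutes and store in separate cryovials. RNAlater overnight at 4°C before freezing is easier in the stable. For post-mortem RNA, aim to sample within an hour or two of death.

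The form needs animal ID, age, sex, breed, coat colour, skin pigmentation, exact site, source, diagnoses, recent drugs (especially steroids), skin preparation (method and date, including any earlier shaving or scrubbing), anaesthetic, collector and consent covering future sharing. Ask for the date and clock times of death, excision and fixation or freezing, and leave space for time out of formalin. Hand out prelabelled kits so that nothing arrives anonymously.

Have a pathologist read an H&E from every collection against written criteria before you call it normal, since healthy-looking skin can be inflamed, particularly in fly season. Store blocks and cut sections on demand, because cut slides lose antigenicity. Check RNA integrity on a few samples from each source annually, aiming for a RIN of about 7 or better.

Keep one backed-up inventory of locations and withdrawals, alarm the freezer and lodge duplicates elsewhere. Before opening, run three post-mortem cases through the whole system to find the gaps.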